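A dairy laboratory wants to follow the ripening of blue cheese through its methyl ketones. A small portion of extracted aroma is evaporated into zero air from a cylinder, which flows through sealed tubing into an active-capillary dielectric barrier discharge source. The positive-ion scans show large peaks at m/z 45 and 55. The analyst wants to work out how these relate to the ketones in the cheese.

Start from the reagent ion. With only ppm of water, m/z 29, probably N₂H⁺, can dominate, so proton transfer continues instead of giving way to NO⁺ addition. Protonating a ketone M releases the difference in proton affinities, PA(M) − PA(N₂). That is about 830 − 494, or roughly 340 kJ/mol, against about 140 from H₃O⁺. This excess breaks nearly all the MH⁺ without collision energy, so the scan resembles its collision-induced spectrum, including 45 and 55. The mechanism is inferred, so check for 29 in a blank, then humidify the air and watch for MH⁺ to return.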